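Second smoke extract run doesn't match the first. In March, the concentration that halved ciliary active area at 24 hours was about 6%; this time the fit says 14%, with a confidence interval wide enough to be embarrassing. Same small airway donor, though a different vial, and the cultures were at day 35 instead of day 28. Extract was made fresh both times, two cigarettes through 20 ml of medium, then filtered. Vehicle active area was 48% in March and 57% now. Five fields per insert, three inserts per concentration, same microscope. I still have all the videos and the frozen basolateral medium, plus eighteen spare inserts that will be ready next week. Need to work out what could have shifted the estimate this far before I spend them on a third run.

My best bet is extract strength. Two cigarettes through 20 ml fixes the recipe, but draw speed, bubbling, filter and minutes before dosing all change potency. Next is the cultures: a week older, with more active cilia and perhaps more protective mucus, though I can't separate age from vial. With that interval, the shift may also not be real.

I'll check that first by reanalysing both video sets with identical settings, averaging fields within inserts, normalising to each run's vehicle and fitting the runs together. If the interval on the potency ratio includes one, I haven't shown a difference. I should also see whether one insert drives the fit, whether the doses bracket 14%, and whether drifting mucus was scored as beating. Largely dead tissue may also score as active and flatten the curve, so I'll check the top-dose videos for cell loss and try refitting without those inserts.

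IL-8 and LDH in the frozen medium could support a generally weaker response, but won't distinguish weak extract from tougher cells, and freezing costs LDH activity.

Before using any inserts, I'll make three extracts with a fixed draw and compare absorbance at 320 nm. Then I'll run vehicle, 2.5, 5, 10, 20 and 40% in triplicate, using pooled, absorbance-adjusted extract within 30 minutes. Every insert gets the same wash, its own baseline video and a final resazurin assay. Any with low viability, backed by fresh LDH or resistance, get reported as cytotoxic and left out of the fit. If the practice extracts disagree, the smoking rig gets fixed first.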